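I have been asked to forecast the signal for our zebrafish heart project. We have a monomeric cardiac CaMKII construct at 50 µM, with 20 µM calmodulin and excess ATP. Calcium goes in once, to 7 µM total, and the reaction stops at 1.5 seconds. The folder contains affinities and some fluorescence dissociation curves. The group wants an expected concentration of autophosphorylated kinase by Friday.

My biggest decision is how to load calmodulin. Taking the four-calcium form from the Adair-Klotz equilibrium equation would be easy, but below roughly 50 µM calcium and five seconds it could put me a hundredfold high. The quick N-lobe and sluggish C-lobe are probably seldom full together, especially with so few ions to share. Letting only the full form bind would cost me a factor of three or four, nowhere near enough to compensate. I need kinetics.

First, this is a finite addition, so free and bound calcium must always sum to 7 µM.

Second, I will write mass-action equations for zero, one or two ions on each lobe. That gives nine free states and nine kinase-bound states.

Third, I will constrain every cycle so that Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) equals Kd(kinase, before loading)/Kd(kinase, after loading). Fitting the dissociation curves will tell me how to split that ratio between on and off rates.

Fourth, I will let calmodulin-bound subunits pair and phosphorylate, starting at 1 per second for full calmodulin and 10 to 20 times less for one loaded lobe.

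Fifth, I will sample the uncertain parameters and rank their partial rank correlations with product at 1.5 seconds. I expect pairing affinity to matter, along with kinase affinity for calcium-free calmodulin at this low dose.

Then I will plot free calcium and every state. If fully loaded species ever total more than 1.75 µM, I have a bug, however much kinase is present.

If sampling is slow, I can load each lobe's two ions together and accept that this four-state model may run some tens of percent high. All these error sizes come from well-mixed monomer models without experimental validation, so I will request a short time course with the fish protein to test my forecast.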